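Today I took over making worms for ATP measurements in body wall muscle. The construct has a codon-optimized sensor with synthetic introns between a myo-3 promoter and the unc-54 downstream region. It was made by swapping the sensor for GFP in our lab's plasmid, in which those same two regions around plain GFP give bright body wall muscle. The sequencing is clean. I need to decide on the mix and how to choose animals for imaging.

My first question is whether the expected pattern depends on any DNA that this construct leaves out. That can happen when the pattern comes from a whole genomic reporter and the new design keeps only the flanks. With glb-12, for instance, somatic gonad expression requires the native introns, and synthetic ones won't do. There I would add the introns to the mix as short PCR products, each at 2–6 ng/µL.

Our parent plasmid settles the question. It already lights up muscle with only GFP between these exact regions, so they are sufficient, and the swap discarded no native myo-3 introns. I have no reason to amplify any.

I'll inject the sensor at 50 ng/µL with our usual marker and carrier, then keep several transmitting lines. I'll look at ten or more animals across those lines to confirm the muscle pattern. As with any array, some cells will have lost it, so I'll take ATP readings only from muscle cells with a clear signal.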